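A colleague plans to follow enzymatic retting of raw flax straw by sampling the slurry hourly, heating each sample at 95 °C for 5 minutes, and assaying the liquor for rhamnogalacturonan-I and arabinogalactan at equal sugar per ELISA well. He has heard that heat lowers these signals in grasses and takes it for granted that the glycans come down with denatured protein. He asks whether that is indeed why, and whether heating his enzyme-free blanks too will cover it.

Heating blanks to match samples is standard practice, but here it would conceal any loss without correcting it. In enzyme-free slurries of un-pretreated corn stover and switchgrass, this treatment does cut both soluble signals substantially. Whether his flax liquor follows suit is something he needs to find out.

His explanation is the leading one, though he holds it too firmly. The glycans may precipitate with attached protein, but heat could also bring extra carbohydrate into solution, leaving less epitope in a well loaded by sugar. I would not base a correction on either idea.

He should take duplicate samples, heat one set, chill the other, and compare the clarified liquors with both antibodies. If heat lowers the readings, 5 minutes on ice followed by cold clarification and freezing is worth trying. The retting enzymes will survive that, so he must confirm that adding them to a clarified blank just before coating changes neither signal.

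I recommend postponing the time course for this pilot, and keeping the heat only if the two sets agree.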